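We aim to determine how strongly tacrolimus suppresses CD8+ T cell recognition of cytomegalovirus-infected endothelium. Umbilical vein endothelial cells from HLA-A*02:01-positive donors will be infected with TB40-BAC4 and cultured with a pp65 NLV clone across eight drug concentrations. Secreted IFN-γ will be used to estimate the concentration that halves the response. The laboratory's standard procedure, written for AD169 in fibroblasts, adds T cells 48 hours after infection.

The natural first move would be to confirm the clone on AD169, retain the standard schedule and fit the inhibition curve. That could leave the drug with no response to inhibit. In fibroblasts, NLV clones that detect AD169 can secrete no more than background IFN-γ when their first contact comes 48 hours after TB40-BAC4 infection. Whether endothelium shows the same loss is an open question. Even fibroblast results depend on the laboratory and design, with engineered T cells responding to TB40 in continuous co-culture. We will therefore begin with a drug-free plate.

**Targets.** Endothelial cells from one donor will be left uninfected, loaded with peptide or infected with our TB40-BAC4 stock. Because AD169 infects endothelium poorly, that control will use MRC-5, with its own uninfected, peptide-loaded and TB40-BAC4 wells.

**Schedule.** The clone will join the targets either at infection or 48 hours later, with the same dose in both arms. Supernatants taken 24 and 48 hours after T cell addition will be measured without dilution.

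**Recognition control.** Parallel infected wells will receive an HLA-C*07:02-restricted clone against IE-1 CRV. The donor must carry C*07:02 as well as A*02:01, and C*07:01 will not be accepted in its place. Targets will be exposed to 300 U/mL IFN-γ for 72 hours and rinsed before infection. In fibroblasts this gives a full CRV response but does not restore the pp65 response. The plate will check that the control also works in endothelium.

**If the signal is absent.** With working controls, we will first try prolonging continuous co-culture, then higher-avidity effectors, then a different virus dose, altering one factor per run.

**Decision rule.** Background readings will never count as drug inhibition unless the matched drug-free wells respond. We will run the tacrolimus series and fit background-subtracted values only under conditions where TB40-BAC4-infected endothelium itself clearly stimulates the pp65 effectors.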